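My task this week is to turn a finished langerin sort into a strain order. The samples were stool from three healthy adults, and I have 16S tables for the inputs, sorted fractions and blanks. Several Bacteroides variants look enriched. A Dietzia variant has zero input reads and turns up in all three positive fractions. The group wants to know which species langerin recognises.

Most people would first strike out Dietzia as a skin contaminant. But sorting can reveal binders too rare to detect beforehand, and even a contaminating cell may truly bind. I will leave it unscored, since it lacks a denominator, and keep it as a candidate unless blanks or cell-number-matched negative fractions contain similar levels. I will then test matching species in pure culture beside the Bacteroides, requiring langerin staining to fall with 20 µg/mL mannan and, separately, 10 mM EGTA. Where Dietzia came from will remain open whatever that shows.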